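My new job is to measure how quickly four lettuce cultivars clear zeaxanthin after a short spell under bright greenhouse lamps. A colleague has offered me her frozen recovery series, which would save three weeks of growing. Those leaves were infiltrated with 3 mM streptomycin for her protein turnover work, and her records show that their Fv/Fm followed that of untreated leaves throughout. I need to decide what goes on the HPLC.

Her leaves could make clearance look too slow. Although zeaxanthin epoxidase is nuclear-encoded, streptomycin can hold it back in leaves, apparently indirectly, while Fv/Fm looks just like the control. I'll grow fresh plants and take the cultivar rates from water-infiltrated leaves, sampled from the end of exposure through four hours at 10–20 µmol photons m⁻² s⁻¹. At each time I'll calculate 100 × (zeaxanthin + half the antheraxanthin)/(violaxanthin + antheraxanthin + zeaxanthin). I don't know whether lettuce responds this way, so her series is usable only if side-by-side water and streptomycin pigment curves agree.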